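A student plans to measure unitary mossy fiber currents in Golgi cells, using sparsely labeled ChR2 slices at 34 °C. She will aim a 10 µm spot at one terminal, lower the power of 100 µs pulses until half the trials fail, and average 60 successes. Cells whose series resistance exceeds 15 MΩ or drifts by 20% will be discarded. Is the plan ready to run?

Model answer: Poor access could shrink the currents, but her resistance limits address that.

The weak point is that a barely adequate stimulus acts directly on the structure whose output she measures. Discarding failures recovers the full response only if output is all-or-none, and a structure pushed slowly to threshold may give just part of it.

Here weak photocurrent probably depolarizes the terminal slowly and admits less calcium. Her successes could be late, jittery and miniature-sized, around 40% of the unitary amplitude, making the synapse seem two to three times too weak. Results differ between labs, so she must check her own terminals.

The plan needs a recruitment curve for each one. She should raise pulse energy from below threshold, with 80–100 trials per level, searching at least 10 ms after each pulse. After plotting failures, success amplitude, latency and jitter separately, she should measure at the lowest energy where amplitude and failures have both plateaued, with roughly 1–2 ms latency and 0.1–0.2 ms jitter. Isolation comes from the small spot: moved in 2 µm steps at that energy, it should lose the response within about one diameter.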